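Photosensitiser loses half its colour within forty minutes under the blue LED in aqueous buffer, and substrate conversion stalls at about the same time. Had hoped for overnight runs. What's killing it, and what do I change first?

My best bet is oxygen. The excited sensitiser makes singlet oxygen or superoxide, which then attacks the dye itself. If your reaction doesn't need air, first sparge with argon or nitrogen for 15 to 20 minutes in the dark and seal it well. If oxygen is your oxidant, start by cutting the light to about a quarter and feeding in the sensitiser in portions.

Next likeliest is that the dye is reduced or oxidised during the cycle and decomposes before it is regenerated. With an amine or ascorbate present, it may be ending up as a colourless reduced form, in which case use less donor or more acceptor. If the dye is oxidised first, you need more donor instead. Check the pH too, since amine donors work poorly when protonated, and remember that Tris and HEPES can join in the photochemistry. Phosphate is usually safer. Too much light or heat makes all of this worse, so use a fan and stay near room temperature.

To tell these apart, run four vials for forty minutes: the usual mixture, a degassed one, dye in aerated buffer alone, and the usual mixture wrapped in foil. Take absorption spectra before and after. Protection by degassing points to oxygen, while dye that survives alone but fades in the degassed mixture points to the redox cycle. Fading under foil means a dark reaction or precipitation. Shake any bleached, degassed sample with air, because returning colour indicates reversible reduction.

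Also add fresh sensitiser to a stalled reaction. Losing half the colour wouldn't necessarily stop conversion, so if it doesn't restart, look for exhausted donor or oxygen, pH drift or an inhibiting product.

If bleaching persists, feed the dye by syringe pump overnight or switch to a sturdier sensitiser with suitable redox potentials. Ruthenium tris(bipyridine) chloride is a sensible first try in water under blue light.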